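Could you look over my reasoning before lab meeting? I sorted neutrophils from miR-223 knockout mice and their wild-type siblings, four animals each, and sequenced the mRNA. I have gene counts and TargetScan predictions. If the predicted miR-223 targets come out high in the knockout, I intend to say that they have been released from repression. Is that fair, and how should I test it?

Yes, that is fair, with "high" measured against the wild-type siblings.

I would object if you had just one profile and were ranking these targets against different genes. A set that sits high in such a ranking gives no better evidence of a scarce miRNA than a set in the middle. High sets also tend to have longer 3′UTRs with less GC, so the genes themselves may be responsible. Your two genotypes share the same target genes, which removes that difficulty.

Go ahead with ordinary differential expression. Filter out barely detected genes, normalise the counts, and estimate each log2 fold change as knockout over wild type. Take the conserved miR-223 targets and test for an upward shift against other miRNAs' expressed targets, using a one-sided rank sum test. Repeat with random gene sets of similar size, expression and UTR length, and make sure no single mouse drives the answer.

If the miR-223 set rises selectively, report lost repression. Individual genes could still be responding indirectly, so make the claim about the set.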